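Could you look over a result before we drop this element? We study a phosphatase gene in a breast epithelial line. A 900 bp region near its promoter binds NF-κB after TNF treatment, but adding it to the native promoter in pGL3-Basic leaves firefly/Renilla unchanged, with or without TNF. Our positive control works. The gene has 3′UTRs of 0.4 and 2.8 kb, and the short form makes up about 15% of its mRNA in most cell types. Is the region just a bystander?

That 15% short isoform is what catches my eye. A fraction below roughly 30% across cell types suggests a weak proximal polyadenylation site (PAS). An enhancer can raise mature mRNA by improving cleavage at such a site without raising transcription. Your vector carries the SV40 late PAS, which already processes nearly everything, so you have yet to test that possibility.

1. Locate the proximal cleavage position from 3′ end sequencing or annotation.

2. Keep your promoter-only plasmid as A and your enhancer plasmid as B. Make C from A and D from B by completely replacing the SV40 PAS with the proximal PAS. This swap matters most. Use about 100 bp, retaining the upstream and downstream processing elements. The whole UTR would bring in stability effects.

3. Transfect all four in equimolar amounts, with and without TNF, and normalize to Renilla. B/A estimates the transcriptional effect, and (D/B)/(C/A) estimates the processing effect. Report the net change D/C too, since a drop in B alone inflates the processing ratio. Use enough replicates to resolve a twofold change.

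4. If D rises above C, transfect linearized plasmids, treat the RNA with DNase, and reverse transcribe with random primers. Divide qPCR signal downstream of the PAS by signal within luciferase. This read-through should be lower in D than in C. Confirm unchanged stability with actinomycin D and an unchanged start site with 5′ RACE.

5. Delete the endogenous region. In resting and TNF-treated cells, measure total mRNA and the long-to-total ratio, or run a northern blot. An isoform shift may appear only after stimulation, and total mRNA and protein may hardly move.

Direct evidence for this mechanism is limited to very few settings, so your region may still be a bystander. Until these tests are done, report no detected transcriptional enhancement, with processing untested.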